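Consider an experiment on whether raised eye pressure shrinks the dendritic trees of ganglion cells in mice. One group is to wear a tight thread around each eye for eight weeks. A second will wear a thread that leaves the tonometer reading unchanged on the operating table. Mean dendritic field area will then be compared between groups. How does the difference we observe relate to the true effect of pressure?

Let H be the mean area in sutured eyes at normal pressure, and let hypertension reduce it by D. The tight group averages H − D. If a fraction f of controls also become hypertensive and suffer similar damage, the controls average H − fD. The observed difference is therefore (1 − f)D.

Trusting the surgical reading amounts to setting f to zero. Yet in Long Evans rats, snug nylon that causes no immediate rise produces sustained hypertension in around half of eyes within three to five weeks, and those eyes lose ganglion cells. Under our simplification, that would halve the difference, however many animals were used. Mice are untested, so assume that their shams need monitoring too.

The procedure follows from needing to make f small and then find the failures that remain.

1. Detecting a change requires a steady starting value. Accustom the animals to rebound tonometry every other day for a week, then record a baseline.
2. The sham must share the surgery. The rat procedure, to be scaled to the smaller eye, uses ketamine-xylazine and five or six subconjunctival passes of 8-0 nylon, 1.5 mm behind the limbus, never penetrating the sclera.
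3. Slack lowers f in rats, though not to zero. Make a slipknot with three simple throws, with the thread standing visibly clear of the conjunctiva. Treat both eyes alike, and count the animal as the replicate.
4. Late failures show up only in late readings, which makes this step essential. Measure at two minutes, then weekly in awake animals between 10 am and noon. Average two values within 2 mmHg of each other, or else take the median of three.
5. Exclusion must be independent of the outcome, so fix the rule beforehand. At least 80% of readings below 20 mmHg is workable in rats, though it could admit milder rises.

Because the species differs, first follow several sham and several unsutured mice weekly for at least five weeks. Sound shams should track the unsutured animals, and if they run higher, loosen the tie and repeat. Use the tie that passes, monitor through week eight, and trace control dendrites only in eyes that meet your rule.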